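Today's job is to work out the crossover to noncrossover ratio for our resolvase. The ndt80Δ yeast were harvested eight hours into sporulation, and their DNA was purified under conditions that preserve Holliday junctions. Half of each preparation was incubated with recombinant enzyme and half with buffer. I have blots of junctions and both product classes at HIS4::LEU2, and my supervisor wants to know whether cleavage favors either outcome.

The natural first move is to subtract the buffer control from the enzyme sample and compare the gains. That works provided both tubes contain the same background.

When would they not? Living ndt80Δ cells keep breaking their chromosomes during arrest, supplying young intermediates that mature into noncrossovers. A nuclease induced in those cells probably intercepts some, so the control overstates the background and subtraction exaggerates crossover bias. In that setting, breakage has to be stopped before induction.

Here, though, the enzyme was added to purified DNA. Neither tube can initiate recombination or carry out cellular repair, and both began with the same products. There is no continuing supply of noncrossovers for the enzyme to displace, so ordinary subtraction is right.

I will express each band as a percentage of its lane and calculate (enzyme crossovers − buffer crossovers) / (enzyme noncrossovers − buffer noncrossovers). I will also check that junctions fall as products rise and that the preparations agree. A ratio near one will indicate little or no bias, and I will report it as applying to isolated DNA at this hotspot.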